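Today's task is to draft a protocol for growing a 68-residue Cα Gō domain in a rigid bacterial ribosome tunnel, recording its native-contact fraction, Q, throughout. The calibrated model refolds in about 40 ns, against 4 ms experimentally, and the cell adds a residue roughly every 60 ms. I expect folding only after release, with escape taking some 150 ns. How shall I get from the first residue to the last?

If nothing folds until the end, it seems I could add residues as fast as I like. Yet I'm inserting objects into a passage that is already occupied. Unless the occupants have time to shift forward, each insertion packs them more tightly, and tighter packing means more encounters.

My occupants are the earlier residues, and they shift by diffusion. Q will count a native pair whether it folded together or was shoved together. An interval of 10 or 15 ns, far under the escape time, could therefore show me a partly folded intermediate that owes its existence to my impatience.

Overly quick elongation can bias Q upward, with pile-up the probable though unproven cause. I need an interval long enough for outward movement as well as local folding, regardless of when the domain finally folds.

I'll start from the real time per residue multiplied by the ratio of refolding times: 60 ms × (40 ns / 4 ms) = 600 ns. Next I'll time some escapes to confirm that they are near 150 ns. Then come 30 independent trajectories at 600 ns and 30 at 6,000 ns, with mean Q compared at each length. Agreement within uncertainty lets me use 600 ns. I'll drop to 60 ns only if it passes the same comparison, and reject it if Q goes up.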